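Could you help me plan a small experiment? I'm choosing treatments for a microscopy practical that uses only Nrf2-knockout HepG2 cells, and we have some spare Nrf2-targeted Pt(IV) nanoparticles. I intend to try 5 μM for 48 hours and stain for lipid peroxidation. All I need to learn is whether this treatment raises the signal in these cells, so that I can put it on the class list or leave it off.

A direct comparison with vehicle will do. A flat knockout response becomes misleading when someone uses it to prove a drug's target, because those cells may take up or activate less prodrug. You only need to know whether the signal rises, and that answer holds whatever the cause, so you can skip measuring uptake and release.

Run replicate wells, allowing for a high baseline, and include free cisplatin to check that you can detect an increase, as its effect in such knockouts varies from lab to lab. List the nanoparticle only if it clearly exceeds vehicle.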